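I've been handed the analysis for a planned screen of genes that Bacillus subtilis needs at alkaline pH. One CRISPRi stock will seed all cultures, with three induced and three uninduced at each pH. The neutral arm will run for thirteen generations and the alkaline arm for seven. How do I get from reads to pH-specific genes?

Unequal starting libraries would be the usual worry, but everything comes from one stock. What gives me pause is needing a rule to put unequal exposures on one scale. If I lock in a bad rule, the fit will make up the difference elsewhere. Energy curves fitted to simulations do this: forbid them enough noise, and they develop spurious wiggles.

My rule would be division by generations, and my wiggles would be pH-specific hits. Depletion that stalls would exaggerate alkaline requirements, whereas slow knockdown would exaggerate neutral ones. Every replicate would agree.

Because fold changes can scale nonlinearly, I'll start by plotting neutral against alkaline values. Unless they lie along a line of slope 13/7, I'll estimate doublings as m + log2((x + 0.5)/b), taking m as generations, x as induced counts per million and b as the uninduced average. I'll align these across induced samples by cyclic LOESS, reverse the calculation to get counts, restore read totals and round. Then I'll test interactions in DESeq2, using a plain induction indicator if the corrected slope is near one, to avoid correcting twice.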